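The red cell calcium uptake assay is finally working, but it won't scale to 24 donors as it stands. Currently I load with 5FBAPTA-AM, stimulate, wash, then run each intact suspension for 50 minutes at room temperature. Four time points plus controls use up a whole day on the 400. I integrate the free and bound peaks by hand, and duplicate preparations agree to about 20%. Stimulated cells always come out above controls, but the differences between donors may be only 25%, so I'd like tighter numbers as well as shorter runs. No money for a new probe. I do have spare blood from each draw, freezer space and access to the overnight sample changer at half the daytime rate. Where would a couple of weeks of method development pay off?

I'd develop frozen whole lysates for the overnight changer, run at 37 °C. Lysis can double signal to noise, and warming reveals a broad peak about 7.3 ppm downfield of free, probably protein-bound calcium complex. Missing it can lose roughly a third of the trapped calcium, so don't filter out the protein.

Wash cold, finishing without calcium or chelator, count the cells and freeze the pellets. Thaw in minimal calcium-free buffer, fix the pH and add a fluorine standard. Fit all three peaks automatically, without flattening the broad one, and sum both bound areas to report calcium per cell. Measure the broad peak each time, as its share may vary.

Spend week one comparing split samples with intact runs, checking indicator recovery, overnight stability, blanks and calcium spikes, since stray calcium is the main risk. Confirm that the broad peak grows after ionophore treatment. In week two, shorten acquisitions and test independent duplicates, aiming for under 10% disagreement.

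If recovery is poor, keep intact cells at 37 °C and run baseline plus one replicated time point within the linear range, treating uptake as a probable lower bound.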